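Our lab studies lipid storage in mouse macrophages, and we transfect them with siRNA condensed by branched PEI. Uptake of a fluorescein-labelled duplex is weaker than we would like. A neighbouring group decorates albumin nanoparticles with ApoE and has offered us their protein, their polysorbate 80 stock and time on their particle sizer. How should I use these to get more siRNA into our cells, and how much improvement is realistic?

Accept the ApoE and use it by itself. A surfactant underlayer suits solid particles like your neighbours', but polysorbate 80 can shut down entry of PEI polyplexes, with or without protein on top. Their sizer could miss this entirely, because the affected complexes can keep an ordinary diameter and positive charge. They can even capture extra ApoE.

Assemble your complexes near N/P 7 in 10 mM HEPES, pH 7.2. After 30 minutes, supplement them with ApoE to 12.5 µg/mL and let them stand at room temperature for another hour. Treat 24-well cultures with 50 pmol siRNA per well for a day without serum, then quench with trypan blue and measure fluorescence by flow cytometry. Judge the result against free duplex and equally diluted uncoated complexes, adjust the ApoE dose accordingly, and verify that your target transcript falls.

Realistically, PEI will give you a modest increase at best, as it holds little ApoE. Switching to a hydrophobic polycation is the more promising route to a substantial one. These expectations come from limited glioma cell work, so let your macrophage controls settle the matter.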